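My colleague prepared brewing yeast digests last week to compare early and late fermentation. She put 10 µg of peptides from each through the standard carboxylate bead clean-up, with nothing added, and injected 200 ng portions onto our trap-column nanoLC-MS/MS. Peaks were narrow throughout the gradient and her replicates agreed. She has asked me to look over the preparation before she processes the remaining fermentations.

Keep the preparation exactly as it is. A carrier becomes worthwhile when only about 10–250 ng of peptides enters the clean-up, because surfaces can then claim a noticeable share. In that case, 0.01–0.1% mixed-length polyethylene glycol is the choice, since SDS becomes harder to tolerate as input shrinks. Her 200 ng is only the portion injected. The beads received 10 µg, and at that load the polymer is not expected to add identifications. She can process the remaining fermentations the same way and carry on with her comparison.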